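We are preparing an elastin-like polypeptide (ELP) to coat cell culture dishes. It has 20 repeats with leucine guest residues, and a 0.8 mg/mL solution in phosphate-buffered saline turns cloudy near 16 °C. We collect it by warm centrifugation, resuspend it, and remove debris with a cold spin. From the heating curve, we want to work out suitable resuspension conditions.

A heating curve locates assembly only. Disassembly follows from:

Disassembly temperature = assembly temperature − hysteresis.

Short leucine ELPs can lag by 15–20 °C, so 16 °C gives roughly freezing or below. Aggregates can therefore survive chilling and pellet with the debris.

It follows that you should limit their formation and break them up. Warm briefly, chill the pellet immediately, and stay below 0.4 mg/mL. Before the cold spin, bath sonicate on ice, starting with 30 minutes. Results differ between labs, so spin a small portion and compare supernatant and pellet on a gel.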